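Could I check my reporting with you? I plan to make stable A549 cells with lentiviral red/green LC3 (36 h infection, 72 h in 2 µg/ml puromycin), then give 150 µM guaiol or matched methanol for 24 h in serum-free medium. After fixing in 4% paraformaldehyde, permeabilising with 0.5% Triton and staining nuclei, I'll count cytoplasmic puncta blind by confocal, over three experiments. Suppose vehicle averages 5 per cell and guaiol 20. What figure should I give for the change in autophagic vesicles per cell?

Your count responds to any spot where tagged LC3 is concentrated, so the first thing I'd ask is whether you could get 20 dots with no extra vesicles. Overexpressed LC3 can join protein aggregates, which would appear red and green, just like autophagosomes. However, this is mainly a problem with heavy transient expression, and a selected lentiviral population is much less prone to it. Both arms also share the same reporter, serum withdrawal and processing, so background clumping should appear in both. Even if all five vehicle dots were clumps, the difference would still be 15. To erase it, guaiol would have to create about 15 membrane-free aggregates per cell, which is possible but has nothing here to suggest it.

The signal also depends on which colour you count. Green is quenched in acidic autolysosomes and can partly return after fixation, while red persists in both compartments. That could distort a yellow versus red-only breakdown, but it barely affects the total if you count each red-positive punctum once. The total does rise with either faster formation or slower clearance, so a claim about flux would need a comparison with and without bafilomycin.

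With those numbers, I'd report an increase of about 15 autophagic vesicles per cell, from 5 to 20, or fourfold over vehicle. State that they were scored as LC3-positive puncta after 24 hours in serum-free medium.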